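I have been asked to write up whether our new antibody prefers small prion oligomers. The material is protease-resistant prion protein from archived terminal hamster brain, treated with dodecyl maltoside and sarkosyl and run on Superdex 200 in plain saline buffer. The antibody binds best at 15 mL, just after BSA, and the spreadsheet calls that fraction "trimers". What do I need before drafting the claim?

A hasty draft could mistake large multimers for trimers. Prions apparently stick to the matrix until trailing micelles release them near BSA, and those micelles can dominate light scattering too. Late-disease particles mostly span hundreds of kilodaltons to megadaltons, although small oligomers can predominate early or after in vitro amplification. Results vary between labs, so I must check ours. I will sediment the load and peak beside monomer and size standards on density-matched velocity gradients, including one with detergent. Real trimers will stay near the top. Meanwhile, I will write "size undetermined, probably large multimers" and claim no oligomer preference.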